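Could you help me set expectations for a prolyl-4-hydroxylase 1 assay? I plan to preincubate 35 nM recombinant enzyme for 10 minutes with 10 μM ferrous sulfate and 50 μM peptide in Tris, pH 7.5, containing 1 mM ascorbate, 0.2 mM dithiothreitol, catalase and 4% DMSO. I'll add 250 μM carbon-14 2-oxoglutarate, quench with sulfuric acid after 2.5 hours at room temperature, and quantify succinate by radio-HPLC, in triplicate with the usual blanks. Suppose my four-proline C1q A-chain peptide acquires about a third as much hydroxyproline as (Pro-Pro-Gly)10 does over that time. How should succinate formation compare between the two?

Each hydroxylation consumes one 2-oxoglutarate and releases one succinate, so succinate tracks the total hydroxyproline formed, however many prolines each peptide offers.

The enzyme can also decarboxylate 2-oxoglutarate without hydroxylating anything, which could make a poor substrate look better than it is. However, that uncoupled reaction runs at roughly one to a few percent of the rate with a good substrate, and your no-peptide blank removes its basal contribution. To distort the comparison, the C1q peptide would have to stimulate uncoupling many times over. That is unlikely for a collagen-like sequence being hydroxylated a third as well as the reference, and a small residual would barely move the ratio. Your 1 mM ascorbate is ample to reactivate the enzyme after those occasional cycles.

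After blank subtraction, expect the C1q peptide to give about one third as much succinate as (Pro-Pro-Gly)10. For example, if the reference yields 60 μM, C1q should yield roughly 20 μM.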